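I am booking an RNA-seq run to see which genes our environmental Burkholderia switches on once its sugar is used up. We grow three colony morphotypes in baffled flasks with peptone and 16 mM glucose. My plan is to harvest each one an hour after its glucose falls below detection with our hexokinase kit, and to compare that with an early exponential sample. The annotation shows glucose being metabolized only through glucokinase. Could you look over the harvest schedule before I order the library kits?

Set the harvests by the disappearance of glucose plus gluconate. Burkholderia can oxidize glucose to extracellular gluconate even with no glucose dehydrogenase annotated, then draw on it when glucose runs low. Your libraries could capture cells feeding on gluconate, with most of the sugar carbon still available. Morphotypes can differ greatly in how much they accumulate, so you might also mistake different nutritional states for regulatory differences.

Run a replicated pilot first. Save sterile medium and supernatants through stationary phase, sampling closely around glucose depletion. Assay glucose and gluconate in each, check for 2-ketogluconate, and add their molar concentrations to get S. Sugar carbon consumed is 6 × [S(0) − S(t)].

Harvest each morphotype an hour after its own S approaches zero. Allow two or three days for the pilot, since gluconate can linger long after glucose. There is too little evidence to predict the delay in your medium. Confirm S in the flasks you actually harvest, and remember that peptone may still supply carbon after the sugar pool is empty.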